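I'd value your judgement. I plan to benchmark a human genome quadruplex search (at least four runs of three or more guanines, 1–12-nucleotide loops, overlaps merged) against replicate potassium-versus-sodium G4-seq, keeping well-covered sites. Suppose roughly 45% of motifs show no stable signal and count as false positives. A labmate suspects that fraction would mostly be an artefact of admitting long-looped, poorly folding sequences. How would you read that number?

I start from the fact that longer loops generally destabilise quadruplexes, so allowing twelve nucleotides should raise the failure rate. What I need to know is whether it could account for most of the 45%.

As a rough estimate, extending the limit from seven to twelve doubles the number of human motifs. The overall rate is then about the average of the conventional and added groups. For the conventional rate to be less than half of 45%, the added motifs would have to fail about 70% of the time or more, against about 20% for the rest. That seems too sharp a divide. A motif joins the added group with just one long loop, which a quadruplex often tolerates if the others are short, and merged motifs can offer several folding registers. Conversely, a conventional motif can have three seven-nucleotide loops, or cytosine-rich loops and flanks that favour competing hairpins. An illustrative split of 35% against 55% seems more plausible to me, and it leaves most of the failure rate in place.

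I also wonder whether the assay misses real structures. Keeping well-covered sites and using replicates limits random misses, but a weak fold may not stall the polymerase, and some folding in sodium can reduce the contrast. The first is consistent with benchmarking stable structures, and the second should affect a minority, since potassium is usually much more stabilising. Both limit what I would say about folding in cells.

I would therefore read 45% as a fair false-positive fraction for this search under G4-seq conditions, showing that the pattern alone is a weak guarantee of stable folding. Long loops probably contribute, but are unlikely to explain most of it. I would report the figure with its definition and a breakdown by longest loop, expecting a lower but still substantial fraction at seven nucleotides or fewer.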